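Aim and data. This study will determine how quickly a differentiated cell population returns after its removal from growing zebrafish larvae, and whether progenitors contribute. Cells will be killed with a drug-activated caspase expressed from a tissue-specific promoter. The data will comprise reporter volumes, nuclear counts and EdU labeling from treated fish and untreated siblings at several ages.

We will restrict the primary analysis to ablations begun after developmental proliferation falls, as located by 48-hour EdU labeling of untreated larvae. For acinar cells, this means treating at 7–9 days post fertilization. Earlier treatment, despite bright reporter expression, leaves several percent whose expansion can conceal progenitor activity. Completeness will be assessed 2–4 days after washout, because late volumes converge. We will require treated volume divided by age-matched control volume to approach zero, with almost no EdU-positive reporter cells. Since this rule is unproven elsewhere, pilots will compare starts before and after the decline.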